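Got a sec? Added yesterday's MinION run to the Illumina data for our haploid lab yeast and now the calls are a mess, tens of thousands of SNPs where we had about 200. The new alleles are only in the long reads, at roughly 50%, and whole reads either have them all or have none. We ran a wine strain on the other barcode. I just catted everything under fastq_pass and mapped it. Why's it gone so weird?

You've almost certainly mixed the wine strain into your lab strain. The fastq_pass folder holds every barcode, so catting everything pooled them. A wine strain typically differs from a lab strain by tens of thousands of SNPs, and each read comes from one strain or the other, hence the all-or-none pattern. Similar yields from the two barcodes give you roughly 50%, which a clean haploid shouldn't show across its genome.

Go back and cat only the files in your lab strain's barcode folder, leaving out unclassified too. Write the output somewhere outside fastq_pass so a later wildcard can't pick it up. Remap with `minimap2 -ax map-ont`, then rebuild any merged BAM from the original Illumina data and call again. If there are no barcode folders, demultiplex first with `dorado demux` and the right kit name.

Before the full rerun, map each barcode separately and look at a few of the new SNPs in IGV. One should match your Illumina reads, and the other should carry the new alleles at nearly 100%. That also catches swapped labels, so trust the match over the sample sheet. If your lab barcode still shows both types of read, the mixing happened in the culture, DNA or library prep. In that case, stick with the Illumina calls while you restreak and prep from a single colony.

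You should end up near your original 200, perhaps with a few real extras in repeats that short reads couldn't resolve. Be wary of Nanopore-only indels in homopolymers, and check any depth filters, since your long-read coverage will roughly halve.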